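A strip of lead acetate paper is meant to separate two varieties of the cattle bacterium Campylobacter fetus, by darkening over the one that makes hydrogen sulfide. But sluggish producers may need five days, and the standard reading comes at three. A cutoff that suits the brisk turns "not yet" into "never".

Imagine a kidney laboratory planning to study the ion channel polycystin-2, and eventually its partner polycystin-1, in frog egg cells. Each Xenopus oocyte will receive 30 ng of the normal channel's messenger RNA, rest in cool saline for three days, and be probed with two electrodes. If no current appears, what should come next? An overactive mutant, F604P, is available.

Those three days were chosen for other, quicker channels. A quiet oocyte is therefore as ambiguous as a pale strip, and giving up would mean writing off a protein that works.

Here, though, two extra days are not enough. Even 90 ng yields no detectable current on days three to five, whereas it does on day seven. The channel may simply be slow to gather at the cell surface. Switching to the mutant can turn a later answer upside down, as polycystin-1 roughly doubles normal current but reduces inward current through F604P.

The next attempt should use 90 ng of normal RNA, plenty of spare cells and a full week. Since ageing oocytes can leak, the current must clearly exceed that of water-injected cells kept just as long.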